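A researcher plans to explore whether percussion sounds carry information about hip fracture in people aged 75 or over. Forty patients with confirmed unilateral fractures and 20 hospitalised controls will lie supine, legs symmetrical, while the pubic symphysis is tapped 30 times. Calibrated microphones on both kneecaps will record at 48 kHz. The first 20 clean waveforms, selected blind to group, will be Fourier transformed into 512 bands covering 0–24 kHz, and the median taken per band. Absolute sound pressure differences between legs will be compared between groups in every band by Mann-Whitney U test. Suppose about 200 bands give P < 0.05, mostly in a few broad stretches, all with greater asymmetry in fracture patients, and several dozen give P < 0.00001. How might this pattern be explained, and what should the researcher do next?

What reaches each microphone is vibration carried through pelvis, hip and femur, so I would expect a break on one side to increase asymmetry across broad frequency ranges.

If the groups did not differ, I would expect about 26 bands below 0.05. Neighbouring bands are correlated, so chance could produce a larger clump, and their shared direction adds limited evidence. But several dozen beat even the Bonferroni threshold of about 0.0001, which holds despite correlation. Chance is therefore a poor explanation.

Could something else make the legs differ? Rotation or microphone contact could, but would need to be consistently more uneven in fracture patients, and symmetrical positioning and calibration limit that. Haematoma and muscle guarding may contribute, although I would expect interrupted bone to matter more.

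I read this as a real group difference, most likely from altered transmission across the fracture, appearing in a few spectral regions rather than as 200 independent findings. Next I would check that those regions exceed background noise and that the fractured side is usually quieter. I would then fix a summary score and threshold, and measure sensitivity and specificity against imaging in new patients with suspected fractures, including those with only bruised hips.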